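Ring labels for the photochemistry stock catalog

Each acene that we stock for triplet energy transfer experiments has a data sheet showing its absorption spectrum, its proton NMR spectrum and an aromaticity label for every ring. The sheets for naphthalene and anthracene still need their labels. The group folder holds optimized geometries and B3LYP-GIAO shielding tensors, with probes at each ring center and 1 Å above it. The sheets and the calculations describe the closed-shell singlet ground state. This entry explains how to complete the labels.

1. Check the electronic state, because it decides whether the existing files will do. For the lowest triplet of small acenes, UB3LYP overstates NICS(1)zz by roughly 10–30 ppm relative to full π-space CASSCF, which calls for CASSCF-GIAO or a UHF cross-check. These sheets concern closed-shell ground states, so that problem does not arise. Use the B3LYP files as they are.
2. Confirm that z is perpendicular to the molecular plane, because a field in that direction drives the ring current.
3. Take NICS(1)zz = −σzz from the probe 1 Å above each ring. This height reduces the contribution of the σ bonds.
4. Label clearly negative rings aromatic. Benzene, at about −27 ppm, provides the scale. Every ring in these two compounds should qualify, so a positive value should prompt a check of the sign and axes.
5. Write the state, functional, basis and geometry beside the labels, so that nobody mistakes them for a description of the triplet formed during an experiment.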